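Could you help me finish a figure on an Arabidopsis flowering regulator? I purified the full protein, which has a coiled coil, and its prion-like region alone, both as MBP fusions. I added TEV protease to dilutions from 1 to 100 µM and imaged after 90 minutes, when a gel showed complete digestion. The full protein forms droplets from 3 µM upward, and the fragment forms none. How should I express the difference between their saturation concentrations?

Images like yours reflect both whether a protein can condense and how quickly it starts. Oligomers tend to start promptly, whereas weakly interacting prion-like regions can stay clear for 10–12 hours after cleavage, even at concentrations that eventually form droplets. Your fragment's threshold could therefore be below 100 µM. For now, write "no droplets at 90 minutes, threshold undetermined", with no lower bound or ratio.

Here is how I would get the comparison.

1. Concentrate the fragment with MBP attached, and extend its series to at least 300 µM if possible.
2. Add TEV to both series and seal the chambers immediately against evaporation. Check digestion in separate aliquots.
3. Incubate at constant temperature for at least 12 hours, then image both proteins at the same elapsed time.
4. Look again at 24 hours, because 12 is only a starting point drawn from one protein family. Keep waiting if droplets are reaching lower concentrations, and check that they are round rather than fibrous.
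5. Report each apparent threshold as lying between the highest clear and lowest droplet-containing concentrations, giving the time, temperature and buffer.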